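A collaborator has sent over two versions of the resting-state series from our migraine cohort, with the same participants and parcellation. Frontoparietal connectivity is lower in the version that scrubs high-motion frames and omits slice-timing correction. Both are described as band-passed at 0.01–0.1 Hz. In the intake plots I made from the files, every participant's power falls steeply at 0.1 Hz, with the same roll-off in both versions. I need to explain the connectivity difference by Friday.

Could one version be filtered in name only? That happens with inherited outputs, such as ABIDE's NIAK series, whose two variants are identical. It would mean matching the filters before blaming anything else. But my own plots already show the same upper cutoff in both versions, and drift removal would not produce that. The filtering is real and it agrees.

So the listed differences are the right place to start. I'll request one rerun changing only scrubbing and another changing only slice timing, then compare each participant's frontoparietal gap in Fisher z.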